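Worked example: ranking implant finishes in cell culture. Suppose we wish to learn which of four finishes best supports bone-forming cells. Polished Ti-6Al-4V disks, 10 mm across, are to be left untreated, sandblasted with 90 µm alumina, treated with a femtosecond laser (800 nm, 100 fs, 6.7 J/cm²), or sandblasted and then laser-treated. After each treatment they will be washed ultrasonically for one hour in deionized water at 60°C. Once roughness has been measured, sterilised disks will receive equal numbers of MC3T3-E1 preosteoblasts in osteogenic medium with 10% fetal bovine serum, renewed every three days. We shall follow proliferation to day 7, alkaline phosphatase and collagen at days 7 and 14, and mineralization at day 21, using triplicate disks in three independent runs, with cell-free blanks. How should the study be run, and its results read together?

A ranking could mislead if a treatment poisoned the cells. Laser ablation does redeposit particles, and the alloy contains aluminium and vanadium. However, an hour of warm sonication removes most loose debris, the surface rapidly repassivates, and medium changes limit accumulation. Toxic effects generally require roughly micromolar vanadium or more, well above the likely release from a small, washed, passive disk. Poisoning is therefore unlikely to affect the order.

Blasting can also leave embedded alumina, while laser treatment changes the oxide and wettability. These are real parts of each finish, so they do not invalidate the ranking, although they prevent attributing it to roughness alone. Rough surfaces may trap mineral stain, but the cell-free blanks address this if each finish has its own, incubated for the full period.

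The study can proceed as planned, with the same sterilisation and storage time for all disks. Seeded disks should be moved to fresh wells after attachment so that cells on plastic are excluded. Alkaline phosphatase and collagen should be reported both per disk and relative to DNA, and mineral after blank subtraction. The expected sequence is early proliferation, rising phosphatase and collagen, then mineralization. Slower growth with stronger differentiation can be favourable, and a phosphatase decline by day 14 may mean an earlier peak. The best finish is the one that sustains a healthy population and yields the most day 21 mineral, supported by the earlier markers. Comparing the four groups as a two-by-two design shows whether blasting adds anything to laser treatment.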